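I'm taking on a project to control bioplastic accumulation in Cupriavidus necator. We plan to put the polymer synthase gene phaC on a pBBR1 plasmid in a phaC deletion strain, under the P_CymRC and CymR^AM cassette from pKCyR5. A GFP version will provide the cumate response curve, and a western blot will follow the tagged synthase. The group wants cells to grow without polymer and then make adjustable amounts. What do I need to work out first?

Each point on a curve like this comes from expression that escapes repression plus expression that cumate releases, and the repressor affects both. On pBBR1 in E. coli and Burkholderia cenocepacia, the evolved substitutions S110G and A171V raise the baseline and together narrow the titration range. Restoring both residues gives a circuit tighter than the evolved or canonical one. That ranking isn't established for Cupriavidus, so I'll check it before committing.

First, I'll make the revertant, restoring Ser110 and Ala171 while retaining P_CymRC and the codon-optimized repressor gene. I'll sequence both positions and prepare matching evolved and revertant GFP plasmids.

Second, I'll grow both in our strain in triplicate, using our production medium and temperature. I'll dissolve cumate in ethanol, start with a series from 2.5 to 400 µM, and include ethanol alone, with equal solvent volumes throughout.

Third, I'll calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600) at a common time point. If the uninduced signals are near background, I'll blot for GFP.

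Fourth, I'll take the revertant if it is tighter and induces enough. Otherwise, I'll choose by dose range. If both leak excessively, I'll try a single chromosomal copy and measure its leak afresh, or change induction systems.

Fifth, I'll put phaC into the chosen circuit and test the off state by its product. Even the revertant isn't fully off, and an enzyme too scarce to show on a blot can still be active. I'll measure polymer sensitively, by gas chromatography after methanolysis, in the uninduced deletion strain against the same strain carrying an empty circuit.

Finally, for growth comparisons, I'll include the empty circuit and a circuit-free backbone, each with and without cumate, since the circuit itself can affect physiology. I'll adopt the construct once its uninduced polymer is low enough for our growth phase and its dose series covers the amounts we want.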